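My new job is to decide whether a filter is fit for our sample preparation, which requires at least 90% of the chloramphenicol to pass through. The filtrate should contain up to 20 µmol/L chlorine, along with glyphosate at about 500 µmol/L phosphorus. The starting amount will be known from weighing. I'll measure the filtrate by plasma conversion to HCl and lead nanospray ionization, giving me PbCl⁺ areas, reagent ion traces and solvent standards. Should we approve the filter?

Measure suppression with a chlorine spike before calculating passage. That is my first task, so I'll inject filtrate and solvent, each with and without 20 µmol/L added chlorine, and calculate:

R = (spiked filtrate area − unspiked filtrate area) / (spiked solvent area − unspiked solvent area).

Subtracting keeps chlorine already present from hiding a loss.

Scaling by the reagent ion dip would be quicker, but at this glyphosate level those ions lose nearly a third at the apex while the PbCl⁺ area loses about a tenth. I could overstate chlorine by roughly 30% and approve a filter that passes only three quarters of the compound. That gap is known from one instrument, and its cause is unsettled. Spiking hasn't been shown to give more accurate concentrations, but it measures the response I depend on.

If R departs from one by more than our tolerance, I'll use standard addition. After subtracting a reagent blank that includes the glyphosate, I'll divide by the starting concentration and approve the filter only at 90% or above.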